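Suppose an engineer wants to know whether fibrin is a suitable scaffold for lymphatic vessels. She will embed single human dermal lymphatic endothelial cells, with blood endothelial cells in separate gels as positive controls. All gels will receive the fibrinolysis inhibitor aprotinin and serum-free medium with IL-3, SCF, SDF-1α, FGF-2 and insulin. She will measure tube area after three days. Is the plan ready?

Digestion of the gel is the familiar hazard with fibrin, but aprotinin is there to restrain it. Notice instead that the control and the test subject differ in kind while sharing one protocol. Each has its own working range, so a successful control cannot show that the conditions suit both. An antibody applied on ice, for instance, can block a human protein yet miss its mouse counterpart, which it binds more slowly and blocks after warming.

Here the blood cells correspond to the human protein, and their five-factor medium to the ice. In serum-free gels that medium leaves dermal lymphatic cells mainly as cords, which appear to come apart, perhaps because of excess contractility and active regression. Seeing healthy controls, the engineer could wrongly reject fibrin.

She should amend the feed before starting. As soon as the gels set, she should supply the five factors with 10 µM forskolin and 100 µM IBMX to raise cyclic AMP, 10 µM SB239063 to inhibit p38, and 10 µM tubacin to inhibit HDAC6. This combination promotes lymphatic tubes in fibrin as well as collagen, although the gain has not been quantified. She should keep a factors-only group, renew each medium at 48 hours, and look for branched networks with open lumens in CD31-stained cross-sections at 72.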